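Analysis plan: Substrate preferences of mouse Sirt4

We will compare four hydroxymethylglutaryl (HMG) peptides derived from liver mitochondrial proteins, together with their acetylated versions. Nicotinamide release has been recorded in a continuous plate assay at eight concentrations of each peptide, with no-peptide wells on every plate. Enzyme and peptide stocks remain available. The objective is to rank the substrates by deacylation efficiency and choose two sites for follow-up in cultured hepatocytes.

The ranking will use catalytic efficiencies corrected for the share of nicotinamide that represents deacylation. Nicotinamide leaves NAD⁺ before the acyl group leaves lysine, and an HMG peptide can stimulate Sirt4 to hydrolyze NAD⁺ while itself staying modified. Even a good HMG substrate may therefore look about 2.5 times better than it is, whereas acetyl substrates should react close to 1:1. No-peptide wells cannot correct for a reaction that the peptide induces.

1. For each of the eight substrates, we will measure nicotinamide release and peptide conversion under identical conditions over one shared interval.
2. Starting and final aliquots will be quenched with an equal volume of 0.5% trifluoroacetic acid. Acylated and deacylated peptide will be quantified by LC-MS against standards, allowing for the dilution.
3. We will calculate each coupling fraction as f = deacylated peptide formed / blank-corrected nicotinamide released.
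4. Substrate loss must agree with product gain, and the acetyl controls should give f near 1. If they also fall short, we will examine calibration and peptide recovery before proceeding.
5. We will repeat the measurement at several times and peptide concentrations. Wherever f varies, kinetics will be fitted to direct product measurements.
6. Where f is stable, product will be calculated as f × nicotinamide, and remaining substrate as starting peptide minus product. Both kcat and kcat/KM will be multiplied by f before ranking. Literature constants will be checked for the same correction before comparison.

Preliminary tables may use f ≈ 0.4 for HMG peptides. On that basis, an HMG substrate that appears twice as efficient as an acetyl substrate would actually rank slightly below it. Support for this default is limited, and it may shift with sequence or conditions, so site selection will rely on our measured fractions. We will not extend them to intact proteins, other acyl groups or other sirtuins without testing.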